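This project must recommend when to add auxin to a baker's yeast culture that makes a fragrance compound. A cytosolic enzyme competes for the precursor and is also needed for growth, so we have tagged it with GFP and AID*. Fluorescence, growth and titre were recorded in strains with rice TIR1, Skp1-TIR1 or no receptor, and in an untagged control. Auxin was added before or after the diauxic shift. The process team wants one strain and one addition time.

A hasty report would assume that the fusion removes the enzyme fastest, and would blame any poor titre on the addition time. In S. cerevisiae, attaching Skp1 can weaken degradation despite its benefit in fission yeast. Plain TIR1 tends to act sooner but may cost roughly a third of the protein before induction, while the fusion largely preserves it.

We will therefore characterize depletion before ranking titres. From background-subtracted, auxin-free readings, we will compute leak as 1 − F(receptor)/F(no receptor). We will then read depletion times from F(t)/F(0), checking the treated receptor-free strain for nonspecific decline.

Because growth requires this enzyme, we will favour the fusion if the process can wait about three hours. We will favour plain TIR1 if the switch must be quicker and uninduced growth remains acceptable. Comparison with the untagged control will expose effects of the tag itself.

Only then will we compare addition times. Early removal of a competitor can help, but arresting growth before production starts can sharply reduce titre. The receptor ranking comes from sparse reporter data, so we will confirm it for this enzyme.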